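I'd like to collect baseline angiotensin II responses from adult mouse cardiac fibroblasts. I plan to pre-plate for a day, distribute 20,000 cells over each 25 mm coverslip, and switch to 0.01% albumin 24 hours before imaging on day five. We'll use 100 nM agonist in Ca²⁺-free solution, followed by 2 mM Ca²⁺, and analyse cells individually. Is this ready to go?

People usually ask about stimulation by residual serum, but your day in albumin deals with that.

My attention goes to the longer period of growth before the carefully controlled recording. Organisms adjust to their circumstances, and those adjustments can remain when testing begins. Nematodes raised at 24°C instead of 20°C, for example, largely fail to form big stress granules in the gonad core under the same heat shock, possibly because they have acclimated.

Your equivalent of rearing temperature is cell spacing, which works out at about 40 cells/mm². At such densities these fibroblasts become myofibroblast-like within about five days. The mechanism isn't known, but expect diminished release and quite possibly no entry, which you would mistake for the normal baseline.

Please change the seeding so that local density exceeds roughly 300 cells/mm². That figure rests on little evidence, so don't treat it as a sharp boundary. Resuspend your pre-plated cells at 1,000 per µL and set 10 µL in the middle of a dry coverslip, keeping the drop within 6 mm. After one to two hours in a humidified incubator, gently add 1–2 mL of medium. You can still analyse individuals by drawing a small region inside each cell, away from the thin edge of the patch.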